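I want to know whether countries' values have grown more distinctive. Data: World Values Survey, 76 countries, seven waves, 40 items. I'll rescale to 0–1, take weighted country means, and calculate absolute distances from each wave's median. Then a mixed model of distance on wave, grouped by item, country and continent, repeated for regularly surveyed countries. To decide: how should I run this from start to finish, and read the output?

Neighbouring countries resemble each other, and continents capture that only roughly. However, the trend comes mainly from repeated measurements of the same countries, whose intercepts absorb stable resemblance. Shared regional changes chiefly affect the interval, with no built-in push towards a positive slope. That could matter for a borderline result, but the design can go ahead.

I'll remove non-response codes, harmonise items, rescale using the scale endpoints and calculate weighted country means. For each item and wave, I'll take absolute distances from the median. I'll then fit distance on wave with item crossed with country, nesting countries within continents and letting slopes vary by item and country. For regularly surveyed countries, I'll recalculate the medians within that panel before refitting.

A positive coefficient with an interval clear of zero in both fits means countries have grown more distinctive. For example, 0.005 per wave amounts to 0.03 of the scale across seven waves. A negative coefficient means convergence, while a rise confined to the full sample suggests changing survey membership.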